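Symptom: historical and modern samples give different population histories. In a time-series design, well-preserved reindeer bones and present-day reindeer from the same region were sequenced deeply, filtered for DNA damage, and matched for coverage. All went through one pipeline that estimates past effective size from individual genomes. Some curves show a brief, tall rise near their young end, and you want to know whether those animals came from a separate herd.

**Likely cause:** If the rise occupies one PSMC interval, suspect the time grouping. Either merging or splitting the earliest-listed interval can produce it, depending on the genome. Identical processing therefore offers no protection, and switching everyone to finer intervals may just move the problem to other samples.

**Fix:** Reprocess all specimens, including the normal-looking ones, with the merged pattern `-p "4+25*2+4+6"` and both split versions, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. In each run, divide every recent step's size by the larger adjoining value and note the worst ratio. Retain, specimen by specimen, the run where it is lowest. Where nothing spikes, the merged version will do. Record each decision and save the other plots.

**Verification:** Older sections should match across runs. Bootstrap the retained fits. Consider separate ancestry only if a difference covers several intervals and remains when specimens share a pattern.

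**Limits:** A narrow peak that no pattern removes stays uninterpreted, as do roughly the thousand generations preceding each animal. How often splitting creates peaks is unknown, so test the modern group independently with SMC++.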